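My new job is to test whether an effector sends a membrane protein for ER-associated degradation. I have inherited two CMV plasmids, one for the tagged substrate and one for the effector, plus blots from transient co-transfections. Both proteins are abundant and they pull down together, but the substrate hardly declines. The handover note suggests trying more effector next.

I need to lower the substrate first. CMV may be supplying more than the cell's own ubiquitination and extraction machinery can handle, and extra effector cannot replace that machinery. I will move the substrate to a weaker promoter, such as SFFV U3, and titrate it at constant total DNA. I want the lowest reliably measurable level, where the fraction surviving the effector has stopped falling. Effector tuning comes afterward. Saturation is an inference from narrow evidence, so I will look for greater fractional loss at lower expression in my own cells.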